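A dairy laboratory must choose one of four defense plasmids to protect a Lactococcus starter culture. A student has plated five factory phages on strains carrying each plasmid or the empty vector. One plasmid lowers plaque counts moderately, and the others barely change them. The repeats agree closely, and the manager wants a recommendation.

**Can the student recommend one yet?**

No. Plaques can form despite reduced yield, and repeats share that bias.

**What should she measure?**

She should infect matched liquid cultures for every pair at 0.001 to 0.01 phage per cell, in biological triplicate. After hundredfold control amplification, but before its plateau, she titers cell-free samples on a defense-free host.

**How does she choose?**

She compares log10(vector titer / plasmid titer) within each phage, alongside the plates. Evidence for stronger effects in liquid covers one family in enteric bacteria, so she needs both readings for Lactococcus.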